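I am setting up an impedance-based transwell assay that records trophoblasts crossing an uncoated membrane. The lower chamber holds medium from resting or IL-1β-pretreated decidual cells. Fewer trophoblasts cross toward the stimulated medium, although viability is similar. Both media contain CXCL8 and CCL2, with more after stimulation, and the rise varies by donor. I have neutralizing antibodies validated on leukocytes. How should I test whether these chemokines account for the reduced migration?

Trophoblast migration appears to peak at intermediate levels of CXCL8 and CCL2, so a low reading can mean either too much signal or too little. Saturating antibody could carry your cells straight past the peak and make a real cause look irrelevant. Leukocyte validation establishes blockade, but you need the dose that leaves the normal signal intact.

1. Measure both chemokines in each donor's paired media and calculate 1 − resting/stimulated. A fourfold rise suggests removing about three quarters. Use this untested guide only to rank batches, since it does not translate into an antibody concentration.
2. Titrate on the impedance instrument itself, because a dose from another readout may not transfer. Start with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, adjusting for potency and chemokine load. Keep steps twofold or smaller, as one doubling may overshoot.
3. Test each antibody separately and both together. The mixture may need less of each.
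4. Put every dose into resting as well as stimulated medium. This is how you see whether blockade itself impairs migration. Add isotypes matched for total IgG to both, and include a serum positive control.
5. At a preselected time, calculate rescue from the migration signal as (stimulated with antibody − stimulated with isotype)/(resting with isotype − stimulated with isotype). Two antibody traces can meet merely because the resting one fell.
6. Select the lowest dose giving nearly complete rescue with resting migration preserved. Confirm it and the doses on either side with independent batches, and retitrate when chemokine levels differ.

Suspect over-neutralization if rescue vanishes at higher doses while resting migration falls and isotype does nothing. If you see only suppression, explore lower and intermediate doses before pursuing other mediators.

The peaked response is inferred from sparse cell line evidence, and nonspecific antibody effects remain possible. Check it by adding increasing amounts of recombinant chemokines to resting medium.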